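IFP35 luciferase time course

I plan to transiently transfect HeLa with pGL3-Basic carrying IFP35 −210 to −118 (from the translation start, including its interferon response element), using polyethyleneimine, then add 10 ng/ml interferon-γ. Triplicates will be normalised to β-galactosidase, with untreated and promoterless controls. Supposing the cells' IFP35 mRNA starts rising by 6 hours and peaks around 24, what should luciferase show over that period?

Luciferase should broadly follow the mRNA, because the fragment contains the interferon response element. A short plasmid promoter lacks native chromatin and distant enhancers, which would matter if those set the pace. Here, however, the delay mainly comes from interferon-γ activating STAT1, which induces IRF-1, which must accumulate and bind the element. Plasmid and endogenous gene share that supply, so the missing context is more likely to alter fold induction than overall timing.

Expect normalised luciferase to begin exceeding untreated levels at roughly 6 to 12 hours and climb to its highest value around 24 hours, while the promoterless control stays near background.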